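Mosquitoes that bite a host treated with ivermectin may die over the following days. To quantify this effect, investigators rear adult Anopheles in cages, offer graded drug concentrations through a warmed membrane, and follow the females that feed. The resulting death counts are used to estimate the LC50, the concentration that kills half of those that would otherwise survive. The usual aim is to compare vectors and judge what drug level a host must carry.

An LC50 depends on the meal that delivers the drug. Plasma is tempting because mosquitoes accept it and controls survive normally. Yet it yields less killing than whole blood in An. dirus and more in An. minimus. The cause is unknown, and the bias in one species is no guide to another. Assays should therefore use fresh whole blood. Stored plasma can be restored to the host's hematocrit with fresh compatible red cells, which multiplies its concentration by (1 − hematocrit), but this substitute needs validation against fresh blood in every species.

The earlier diet matters too. Multivitamins supplied until the pre-feed fast can make An. dirus appear to need over half as much drug again, while sugar alone may leave more controls dying. A practical compromise is 5% multivitamin syrup with 5% sucrose for the first 48 hours of adult life, followed by 10% sucrose. Because this rests on narrow evidence, a laboratory adopting it should split a cohort and compare baseline mortality and LC50 with those of unsupplemented females.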